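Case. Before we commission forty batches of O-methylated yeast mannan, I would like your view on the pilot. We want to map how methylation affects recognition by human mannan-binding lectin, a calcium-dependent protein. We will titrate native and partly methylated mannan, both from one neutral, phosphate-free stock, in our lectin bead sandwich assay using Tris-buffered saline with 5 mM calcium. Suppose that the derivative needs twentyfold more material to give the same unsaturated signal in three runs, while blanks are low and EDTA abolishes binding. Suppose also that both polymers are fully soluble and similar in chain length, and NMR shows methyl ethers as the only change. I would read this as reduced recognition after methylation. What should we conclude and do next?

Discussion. Your reading depends on the two polymers reaching the beads in comparable condition, so I began with the stock. Methylation can shorten chains or introduce other groups, and either could weaken binding for a different reason. Similar chain lengths and the NMR argue against that, while full solubility makes loss by precipitation unlikely. Methyl groups add mass, but even complete substitution adds only about a quarter, nowhere near twentyfold.

Once in the assay, a sample could bring along acid or something that removes calcium, and the derivative would bring more because you add more of it. Your shared neutral, phosphate-free starting stock, the lack of other chemical changes and the buffered 5 mM calcium leave little support for that explanation.

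At the beads, a more hydrophobic polymer might stick nonspecifically. However, EDTA abolishes binding and the blanks are low, as expected for calcium-dependent sugar recognition. You are also comparing unsaturated signals across titrations in three runs, so neither a plateau nor a single bad run is a plausible cause.

The captured polymer must then survive washing and bind the detector. I take your sandwich to use mannan-binding lectin on both sides, in which case a loss at either step is still a loss of the recognition you want to measure. Because both steps depend on multiple contacts, a modest loss of sites can produce a large shift. Twentyfold therefore describes potency in this assay and should not be reported as a change in single-site affinity. The remaining signal may come from unmodified patches, which is also consistent with your reading.

The direction makes chemical sense. This lectin is known to bind mannose through its 3- and 4-hydroxyl groups at a calcium site, and methylating those should interfere, although your pilot does not identify which positions are responsible.

I am fairly confident that none of these alternatives explains the result. Conclude that partial O-methylation reduces recognition by mannan-binding lectin, with about twentyfold lower potency in your assay, and go ahead with commissioning the forty batches.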